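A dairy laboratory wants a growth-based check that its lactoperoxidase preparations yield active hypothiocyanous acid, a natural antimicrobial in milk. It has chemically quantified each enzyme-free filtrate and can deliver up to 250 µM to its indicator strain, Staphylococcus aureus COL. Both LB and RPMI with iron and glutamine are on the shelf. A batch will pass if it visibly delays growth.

Which medium should the laboratory choose?

It should choose LB, where 135–250 µM typically suspends growth for an hour or two before recovery.

Why not choose RPMI, which has little reduced thiol to consume the oxidant?

Composition misleads here. COL hardly slows in supplemented RPMI at 250 µM, so good batches would fail.

Could a milk isolate replace COL?

It would need testing, because the ranking is known for only one strain. Titrate one filtrate in both media at equal cell density, with buffer controls, and let the measured delay decide.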